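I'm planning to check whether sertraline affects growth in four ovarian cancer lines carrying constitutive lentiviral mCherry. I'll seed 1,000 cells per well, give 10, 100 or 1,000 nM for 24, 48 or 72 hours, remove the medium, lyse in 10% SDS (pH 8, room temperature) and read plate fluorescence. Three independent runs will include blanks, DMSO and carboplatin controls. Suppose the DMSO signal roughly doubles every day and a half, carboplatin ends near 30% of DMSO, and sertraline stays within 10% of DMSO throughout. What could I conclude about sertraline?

The reading depends on whether mCherry in the lysate follows the number of living cells. One concern is that 10% SDS could destroy the fluorescence. However, the folded barrel of fluorescent proteins is unusually resistant to SDS when unheated and near pH 8. Any constant fractional loss would cancel against DMSO, and a control signal that doubles every day and a half shows that enough survives to follow growth.

A second concern is that fluorescence measures accumulated reporter, so enlarged cells, altered expression or dying cells could distort the count. Removing the medium discards most detached cells and released protein, and carboplatin falling to 30% shows that substantial inhibition registers, even if enlarged survivors make that figure an underestimate. To conceal a real effect, sertraline would have to raise fluorescence per cell by just enough to offset the missing cells. A 30% deficit would need roughly 40% more signal per cell, with similarly close compensation at each effective dose and time in every responsive line. That is unlikely.

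The supported conclusion is that sertraline at 10 to 1,000 nM has no appreciable effect on net growth of these four lines over 72 hours under these culture conditions. The controls complete about two doublings, enough to reveal arrest or marked slowing, although effects of around 10% or less remain possible. The result does not address longer exposure, drug combinations or concentrations above 1 µM, where sertraline could still be cytotoxic.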